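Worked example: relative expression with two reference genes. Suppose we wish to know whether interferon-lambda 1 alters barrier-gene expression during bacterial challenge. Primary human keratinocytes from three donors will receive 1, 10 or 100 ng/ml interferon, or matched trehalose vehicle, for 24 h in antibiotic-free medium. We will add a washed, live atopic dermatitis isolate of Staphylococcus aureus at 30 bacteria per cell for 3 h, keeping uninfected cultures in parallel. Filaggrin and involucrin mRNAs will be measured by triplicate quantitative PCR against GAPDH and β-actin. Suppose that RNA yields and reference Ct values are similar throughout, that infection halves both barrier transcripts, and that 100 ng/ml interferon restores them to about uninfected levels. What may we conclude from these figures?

The assay reports barrier transcripts relative to reference transcripts in the cells that remain. Live S. aureus can kill keratinocytes, so the halving might reflect damage, and the recovery might reflect survival. However, killing on that scale should lower RNA yield or raise reference Ct values, with loss of half the material costing about one cycle. Neither occurs. Uniform cell loss would also cancel on normalisation. Death would have to remove selectively the cells rich in filaggrin and involucrin while sparing total RNA, which is unlikely within 3 h.

If interferon did nothing, treated infected cultures would remain at half the uninfected level. They do not, although the route is open: interferon might raise baseline expression, blunt the response to infection or reduce the bacterial burden. The parallel uninfected cultures test the first possibility directly.

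The figures therefore support the conclusion that infection roughly halves filaggrin and involucrin mRNA, and that pretreatment with 100 ng/ml interferon-lambda 1 offsets this fall, an approximately twofold increase over infected vehicle controls. This is reasonably read as altered gene expression. It applies to these donors and this isolate, and protein levels and barrier function would need their own measurements.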